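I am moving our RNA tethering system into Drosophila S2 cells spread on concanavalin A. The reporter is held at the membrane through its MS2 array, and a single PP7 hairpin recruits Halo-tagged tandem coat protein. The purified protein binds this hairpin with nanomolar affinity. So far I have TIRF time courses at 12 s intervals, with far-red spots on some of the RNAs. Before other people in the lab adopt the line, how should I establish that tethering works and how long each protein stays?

Plan for visits lasting seconds. In human U2OS cells the mean is about 3.6 s, with repeated reoccupation of the hairpin. Your interval would miss most such visits and make successive proteins look like one. The cause of this fast exchange is unknown, so measure it afresh in fly cells.

1. Run a pilot with about 1 nM Halo ligand, 100 ms exposures and frames 0.3 s apart. Adjust the interval to a tenth of the mean dwell or less.
2. Fit the on-time distribution with almost no gap closing, accounting for undetectably short visits and cut-off tracks.
3. Confirm that dwell is insensitive to laser power and falls with a roughly tenfold weaker hairpin. Disappearance from a still-visible RNA can then be read as release.
4. Assess tethering separately with 100 nM ligand, imaging every 2 s for 5 min (protein 500 ms, RNA 300 ms). Count RNAs with any visit of at least 8 s, in cells with more than 15 RNAs, alongside a hairpin-free control.

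Revisit the 8 s threshold if your dwell differs much, because it retains only about exp(−8 s/τ) of visits, where τ is the mean dwell.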